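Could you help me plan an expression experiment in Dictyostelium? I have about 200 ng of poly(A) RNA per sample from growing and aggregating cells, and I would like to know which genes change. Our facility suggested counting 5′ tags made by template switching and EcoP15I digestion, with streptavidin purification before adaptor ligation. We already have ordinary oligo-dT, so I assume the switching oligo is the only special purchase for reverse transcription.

You should buy two custom oligos, each beginning with 5′ biotin-TEG. One is the switching oligo, with an exclusive PCR handle and an EcoP15I site. The other replaces your stock primer and has an EcoP15I site ahead of 20 dT residues.

Without that end group, you risk sequencing byproducts of the primer itself. Its bulk may stop reverse transcriptase from switching templates after copying the primer, although this is untested. The poly(A) ends it brings onto the beads should escape exponential amplification, provided the oligos share no handle.

For each sample, reverse-transcribe 100 ng or more with roughly 1.2 µM of each oligo. Remove RNA by hydrolysis and perform about three PCR cycles, again with biotin-TEG on both primers. Cut, bind to streptavidin and ligate an adaptor whose 5′ overhang is two degenerate bases. Amplify between handle and adaptor for around twelve cycles, gel-isolate products with inserts near 25 bases, and sequence from the adaptor.

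Start with a small run, since the suppression rests on scant qualitative evidence. Determine what proportion of raw reads includes the primer in either direction. Then compare stages as tags per million mapped, and validate key changes by qRT-PCR.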